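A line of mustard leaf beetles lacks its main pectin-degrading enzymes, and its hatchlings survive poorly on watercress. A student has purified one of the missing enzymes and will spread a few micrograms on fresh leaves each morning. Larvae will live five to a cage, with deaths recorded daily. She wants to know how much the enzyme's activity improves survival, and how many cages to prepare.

Start with what a larva can absorb. Suppose its food contains leaf protein L, of which it extracts a fraction f, plus surface protein d. Its supply is fL + d, so the dose matters in proportion to d/(fL). When cell walls stay closed, f may be very small, and a dose near 1% of L can affect survival. Guessing f cannot rule this out.

Active enzyme supplies d and can also raise f. Boiled enzyme only supplies d, and buffer does neither. It follows that active enzyme versus buffer combines two effects, whereas active versus boiled isolates catalysis. An equal mass of unrelated protein, such as albumin, compared with buffer measures the general protein benefit. Run all four with the same wetting agent. Add a galacturonic acid group to ask whether the breakdown product is itself food.

Because both protein controls supply d, expect intermediate survival. Pilot them, or assume the midpoint. Planning values of 30% for buffer and 80% for active enzyme put them at 55%.

An observed survival proportion has variance p(1−p)/n. For 80% power at two-sided α = 0.05, a difference must span about 2.8 standard errors, which gives, per group:

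n ≈ 7.85 × [p₁(1−p₁) + p₂(1−p₂)]/(p₁−p₂)².

The harder comparison, 30% versus 55%, needs 58 larvae. Moving the controls to 45% or 65% raises the requirement to about 160 or 135. Choose the smallest gap that matters, then multiply by 1 + (m−1)ρ for m cage mates with correlation ρ. Assuming ρ = 0.1, those 58 larvae become 17 cages of five.

The argument requires boiled enzyme to be inactive and active enzyme to work in the wetting agent and gut, so assay both. Estimate the contrasts with a Cox model accounting for cages. If boiled enzyme beats albumin, look for residual activity or contaminants.

This nutritional explanation is inferred from one species without uptake measurements, which makes the pilot worthwhile.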